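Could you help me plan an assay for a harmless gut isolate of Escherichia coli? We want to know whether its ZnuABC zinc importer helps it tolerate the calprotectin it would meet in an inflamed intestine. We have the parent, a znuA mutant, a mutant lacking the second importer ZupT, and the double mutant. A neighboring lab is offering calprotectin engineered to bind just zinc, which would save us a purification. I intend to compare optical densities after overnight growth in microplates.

Get wild-type calprotectin for the main experiment, because your question concerns the protein the intestine contains. It has a zinc site and a second site that takes zinc, manganese or ferrous iron. Disabling that second site changes the metal environment, and can change which mutants look impaired.

In Staphylococcus aureus Newman, a mutant lacking the importer component AdcA grows worse than its parent with zinc-only protein, but shows no detectable defect with wild-type. That is known at 480 µg/ml in a medium based on tryptic soy broth. It isn't established that your isolate would behave likewise, and in some species losing the direct importer alone does impair growth with calprotectin.

Here is how I would proceed.

1. Grow all four strains across a dose series of wild-type protein in one assay medium, including wells without protein. This also identifies a dose that partly inhibits your parent strain.

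2. Normalize each optical density to the same strain's growth without protein. At each dose, calculate normalized mutant growth divided by normalized parent growth.

3. Read the single mutants alongside the double. If the znuA mutant keeps up, but the double does worse than the zupT mutant, ZnuABC has a role that the other route was covering.

4. If you still hope to use the gift for routine work, first grow parent and mutant side by side with each protein at one equal, partly inhibitory dose. Calculate the same ratio for both proteins.

5. If those ratios differ, the choice of protein affects your conclusion, so stay with wild-type. If they agree, the variant can serve for that comparison at that dose in that medium.

Accept the gift, since it is useful for asking which withheld metal matters, and report its results under its own name. Then schedule the wild-type purification.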